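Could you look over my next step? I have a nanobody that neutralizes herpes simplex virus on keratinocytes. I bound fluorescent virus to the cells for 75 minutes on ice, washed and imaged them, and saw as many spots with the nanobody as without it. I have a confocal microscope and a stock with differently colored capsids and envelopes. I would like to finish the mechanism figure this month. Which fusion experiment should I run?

Spots counted on ice may mostly be virus tethered to heparan sulfate, so your nanobody could still weaken firm attachment. Test that first.

Add pretreated virus at 37°C for 20 minutes, switch to medium with the same treatment, and fix 100 minutes later. Compare all particles per cell against control, without protease stripping. Then compare the fractions of capsids lacking envelope signal.

Fewer particles suggest impaired stable attachment, while a smaller envelope-free fraction indicates impaired penetration. You may find both. The precedent is limited, so include early time points to check for degradation.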